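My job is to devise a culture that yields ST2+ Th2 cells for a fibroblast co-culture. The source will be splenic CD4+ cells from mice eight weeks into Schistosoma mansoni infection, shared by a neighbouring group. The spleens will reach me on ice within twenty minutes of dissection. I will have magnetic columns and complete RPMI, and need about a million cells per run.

Viability is the obvious worry with borrowed tissue, but twenty minutes on ice is routine.

More important is that these cells arrive partly differentiated. If I borrow a method meant for untouched cells, I'll repeat an instruction they have already followed, possibly at the expense of the next one.

The eggs will have done the Th2 priming, so anti-CD3/CD28 would be that repetition. With Heligmosomoides polygyrus donors it lowers ST2+ frequency and number even alongside IL-33, an effect still unexplained. A longer, different infection may behave otherwise, but I risk full wells with few useful cells.

I'll start with total CD4+ cells at 0.5 million/mL on uncoated plastic, with 100 U/mL IL-2 and 25 ng/mL IL-33, omitting IL-4 and anti-IFN-γ. If I try TSLP, I'll pair it with IL-25, both at 25 ng/mL, because I expect nothing from either singly. Sister wells will get added anti-CD3/CD28 or IL-2 alone, and I'll choose by absolute GATA3+ST2+FOXP3− counts after five days.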